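Living things often respond less to a challenge once they have been exposed to it, probably because they adapt.

Zebrafish larvae kept in the inhibitor flavopiridol first lose phosphorylation of the blocked enzyme's target, then can regain it despite daily fresh drug, possibly by making more enzyme. A late sample therefore misrepresents what inhibition does.

Mice with poor coordination can stay on a rotating rod as long as normal mice after earlier sessions, possibly through practice. Training all animals equally is no cure, since genotypes can gain unequally.

In both cases, an experienced subject is mistaken for a fresh one.

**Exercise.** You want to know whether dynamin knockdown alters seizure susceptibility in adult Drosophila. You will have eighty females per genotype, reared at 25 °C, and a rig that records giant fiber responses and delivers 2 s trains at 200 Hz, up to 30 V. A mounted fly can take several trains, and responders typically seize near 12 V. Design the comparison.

**Solution.** The tempting design retests each animal until it responds, so that every attempt may weaken the next. Early trains correspond to the first days in drug or the first rod sessions. The direction of the error differs, though: practice hides a difference between mice, whereas here history can create one.

Subthreshold trains can apparently protect flies from later seizures, even with five-minute rests, and more in some genotypes. A knockdown that never seizes may thus have begun with an ordinary threshold.

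Randomise forty flies per genotype to 5, 10, 15, 20, 25 and 30 V, and forty to 20, 25 and 30 V. Rest five minutes between trains, stop at the first seizure, and confirm that non-responders retain giant fiber responses. Compare fractions seizing within each arm by Fisher's exact test. Resistance in both supports lower baseline susceptibility, while resistance only after the low start suggests protection by earlier trains.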